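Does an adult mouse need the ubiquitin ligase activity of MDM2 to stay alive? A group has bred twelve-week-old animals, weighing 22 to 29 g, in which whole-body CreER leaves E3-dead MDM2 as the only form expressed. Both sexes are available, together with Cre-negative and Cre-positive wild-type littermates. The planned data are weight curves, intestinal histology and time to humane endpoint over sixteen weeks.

Ordinarily one injects every group intraperitoneally with tamoxifen in oil and attributes the difference to genotype. That subtraction assumes the injection harms all genotypes equally.

Write the harm in controls as P, the procedure's effect. In mutants it is G + P + I, where G is the allele's own effect and I is injury requiring both. Subtracting leaves G + I, however many controls are added. Here I can mean diarrhea, intestinal damage and terminal weight loss, possibly because abdominal oil stresses the gut as p53 accumulates.

To approach G, we must shrink I while holding recombination constant. This means keeping the dose and changing the route.

1. Obtain approval for subcutaneous dosing. Give 3 mg on day 1 and 2 mg on days 2 to 4. Volume equals dose divided by concentration, hence 150 µL and then 100 µL at 20 mg/mL. Rotate dorsal sites and inspect for leakage.
2. Pilot several mutants and Cre-positive wild types, weighing daily and sampling 5 and 10 days after dosing begins. Gut and spleen p21 should rise and then subside while p53 remains elevated.
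3. Poor switching would also produce survival, so confirm induction by allele-specific PCR, p53 accumulation and ideally a reporter. Conditional Mdm2 deletion, if available, should still cause weight loss by about day 4.
4. Weight captures only part of G, so assay plasma lipase, ALT and AST for pancreatic and liver injury.
5. Repeat the recombination measurement at termination, because unswitched cells may repopulate organs.
6. Use both sexes and allow for male hernias around day 60. They belong to P and should be recorded separately.

If mutants sicken during induction, compare routes at matched dose and recombination. G is then constant, so a mutant-specific difference exposes I. That check matters because existing evidence is sparse, especially long term, and does not distinguish oil from local tamoxifen exposure or absorption rate.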